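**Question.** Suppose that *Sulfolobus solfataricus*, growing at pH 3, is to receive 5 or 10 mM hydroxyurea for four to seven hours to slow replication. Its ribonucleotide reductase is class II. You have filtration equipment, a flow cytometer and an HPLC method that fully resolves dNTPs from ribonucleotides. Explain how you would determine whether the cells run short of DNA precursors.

**Model answer.** Abundant ribonucleotides often obscure dNTP peaks, but the stated separation removes that concern.

The harder matter is that the treatment affects the use of the substance being measured, as well as the health of the cells holding it. An intermediate made faster than it is used builds up until feedback or breakdown catches up. Its apparent abundance, though, depends on the reference chosen.

Here incorporation into DNA slows, while the class II enzyme should go on working. At the same time, many cells die and lose their nucleotides without leaving the biomass. Raw dNTP values therefore decline, inviting a false diagnosis of reductase inhibition.

The appropriate prediction is modest accumulation. Relative to total NTPs, dATP, dGTP and dTTP can reach two to three times control levels, while dCTP can drop to about half. Reduced consumption is an untested explanation, and laboratories disagree about the pattern, so the prediction must be checked.

I would sample both doses at several times, measuring viability, intact cells and DNA content. About 3 × 10¹⁰ cells per sample would be filtered into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and all four dNTPs and NTPs quantified. Provided that summed NTPs track intact cells, I would calculate R = (dNTP/ΣNTP, treated) ÷ (dNTP/ΣNTP, untreated). Otherwise I would compare amounts per intact cell, as higher NTPs lower R without any depletion. I would infer restricted supply only from several marked decreases, and never from a modest fall in dCTP alone.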